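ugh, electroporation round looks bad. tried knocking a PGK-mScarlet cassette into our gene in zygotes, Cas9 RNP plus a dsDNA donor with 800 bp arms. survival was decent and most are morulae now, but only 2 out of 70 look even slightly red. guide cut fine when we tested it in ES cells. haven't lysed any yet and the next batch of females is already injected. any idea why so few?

My best bet is that very little donor got in. Electroporation delivers RNP and short oligos well, but long dsDNA poorly, so I'd change delivery for the next batch. In order of likelihood:

1. The donor isn't reaching the nucleus. Switch to pronuclear injection, starting around 30 to 50 ng/µl Cas9 with guide in slight molar excess and 5 to 10 ng/µl clean donor. Injecting both nuclei at the two-cell stage often improves large knock-ins and buys you a day.
2. You're missing real knock-ins. A PGK reporter can stay dim until its host gene turns on strongly, so look up when the embryo starts transcribing yours, ignoring maternal RNA. If that's at the blastocyst stage or later, correctly targeted morulae could well be dark. Your two could also be background or unintegrated donor. Reimage as blastocysts beside untreated embryos, and again as outgrowths for a later gene. The timing is only a guide, so let PCR decide.
3. Cutting was poor in the zygotes. The ES result validates the guide, but not this RNP prep or your pulses. If indels are scarce, make fresh RNP and check the settings. Also confirm that the donor disrupts the guide site.

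To separate these, grow them another day, then individually lyse the two reddish embryos and about 20 others in 10 µl proteinase K buffer each. Sequence a short amplicon across the cut, and run both junction PCRs with one primer outside the arm. Internal mScarlet primers can pick up leftover donor. Plenty of indels without junctions points to delivery or repair, junctions in dark embryos to expression, and neither to the RNP step. Keep the rest as outgrowths for more DNA.

Since the females are already injected, call your transgenic core today. If nobody can inject in time, freeze the zygotes, or use a few to test RNP alone.

If you need to stay with electroporation, package the donor in AAV6 or AAV1, which cross the zona, and incubate zygotes with it for about five hours before pulsing. Your cassette and arms should fit the 4.7 kb limit. Targeting your ES cells is the slower fallback.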